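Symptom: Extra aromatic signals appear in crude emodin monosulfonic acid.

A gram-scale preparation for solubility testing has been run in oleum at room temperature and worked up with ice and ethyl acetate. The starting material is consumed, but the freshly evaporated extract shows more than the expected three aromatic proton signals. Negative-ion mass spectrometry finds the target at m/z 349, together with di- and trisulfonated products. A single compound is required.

The usual response is to reject the batch or fractionate it immediately, which mistakes a temporary mixture for the final result.

Cause: Oleum oversulfonates emodin, but the additional groups come off again after its removal. Even the disulfonated material disappears at room temperature, leaving essentially one monosulfonic acid.

Remedy:

1. Leave the crude acidic and avoid rigorous drying, as traces of acid and moisture may promote the reaction.
2. Stir all of it in acetonitrile/hexane, unheated, for about three hours.
3. Compare NMR spectra from the start, one hour and three hours, using integrals per proton against an internal standard. Include both liquid phases and any solid to rule out partitioning.
4. Once the di- and trisulfonated species are absent, chromatograph on silica with 10:1 ethyl acetate/ethanol.

Cautions: Reappearing emodin indicates excessive desulfonation. The mechanism is presumed and the timing is known only for emodin, so monitor any analogue to find its endpoint. If a polysulfonated product is wanted, do not let the acidic crude stand.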